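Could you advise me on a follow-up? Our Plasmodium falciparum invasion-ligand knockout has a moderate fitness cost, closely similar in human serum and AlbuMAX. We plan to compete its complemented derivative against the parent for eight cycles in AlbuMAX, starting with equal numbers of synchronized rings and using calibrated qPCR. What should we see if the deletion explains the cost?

A mismatch in stage could mimic a growth difference, but starting both lines as synchronized rings deals with that.

You are also relying on a single culture condition, which misleads when a defect is mild there and severe elsewhere. Loss of the ligand EBA-140, for example, can barely register in AlbuMAX yet be very costly in serum, for unknown reasons. That trap requires the media to disagree. For your knockout they agree, so the defect you hope to repair is fully visible in AlbuMAX.

Go ahead in that medium. Regress the log odds of the complemented line's fraction on cycle number. Full rescue should give a slope near zero, with the line holding at about half of the culture.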